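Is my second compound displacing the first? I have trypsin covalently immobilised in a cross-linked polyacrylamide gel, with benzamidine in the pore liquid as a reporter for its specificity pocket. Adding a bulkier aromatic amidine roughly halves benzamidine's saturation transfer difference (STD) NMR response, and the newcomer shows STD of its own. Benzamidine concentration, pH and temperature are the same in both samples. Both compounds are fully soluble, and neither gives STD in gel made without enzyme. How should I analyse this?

Start by asking whether the number of binding sites is fixed, because that decides what a falling STD can mean. In gels whose fibres assemble from small molecules, it is not. An additive can join those fibres, increase the amount of solid and alter exchange, lowering the gelator's STD without displacing it. Such samples need dissolved concentrations and solid-state NMR before interpretation.

Your sites belong to a set amount of enzyme on a covalent network, and your enzyme-free gel gives no response. Neither compound is building new sites, so displacement is the right working interpretation. Carry on with an ordinary competition analysis.

1. Hold enzyme loading, benzamidine concentration, pH and temperature constant across a series of competitor concentrations, including zero. Allow time for diffusion through the gel.

2. Saturate where the protein absorbs and neither ligand resonates, for example near 0 ppm, with a reference at 40 ppm. Use the same settings as for your blank.

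3. Collect saturation times from about 0.25 to 6 seconds. For a resolved benzamidine peak, calculate STD = (I₀ − Isat)/I₀, where I₀ is the reference intensity and Isat is the intensity with saturation.

4. Fit STD(t) = STDmax[1 − exp(−kt)] and take STDmax × k as the initial slope. This limits the bias from relaxation and rebinding that affects long saturation times.

5. Plot that slope against competitor concentration, with replicates to establish the scatter. Competition should give a progressive decline.

6. Repeat at a higher benzamidine concentration, with its own competitor-free reference. More competitor should now be needed for the same proportional decline.

If both trends hold, report that the new compound competes with benzamidine, consistent with binding in the same pocket. There is no need to measure solid fractions or search for incorporation into the network.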